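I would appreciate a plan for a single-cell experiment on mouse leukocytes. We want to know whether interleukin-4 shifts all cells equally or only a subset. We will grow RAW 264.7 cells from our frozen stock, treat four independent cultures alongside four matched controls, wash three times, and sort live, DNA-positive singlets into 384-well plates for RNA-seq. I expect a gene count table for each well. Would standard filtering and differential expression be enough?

Yes. The extra concern with plate-sorted mouse leukocytes arises when they come from blood. There, haemoglobin transcripts can remain in many wells despite lysis and washing, so one scores globin and, if it is common and substantial, compares results with and without a globin covariate. Your cells are an established line grown in culture. No red cells enter the preparation, either whole or lysed, so the standard workflow fits.

1. Put treated and control cells on every plate, and record which culture each came from. This keeps plate differences from looking like a response. Leave a few wells empty as routine negative controls.

2. Harvest all cultures in the same way, and keep the wait before sorting short and similar. Handling can itself induce stress genes in macrophages.

3. Plot total counts, detected genes and mitochondrial fraction for each plate. Remove failed libraries and damaged cells using those distributions, and check that the thresholds do not fall much harder on one treatment.

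4. Normalise for library size, log-transform, select variable genes and inspect the principal components. Colour the cells by culture, plate and cell-cycle phase, since this line divides quickly.

5. For the average response, sum raw counts within each culture and analyse the eight profiles in edgeR or DESeq2, including the matched pair in the design. The cultures are your replicates.

6. For the question about subsets, score each cell on established interleukin-4 response genes, such as Arg1 and Mrc1. Use several, because any single transcript can be missed in a single cell, and check that low scores are not simply shallow libraries.

7. Compare each treated culture's score distribution with its control. If the whole distribution moves, report a population-wide response. If one group consistently stays with the controls while another moves away, report a responding subset and give its fraction in each culture.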